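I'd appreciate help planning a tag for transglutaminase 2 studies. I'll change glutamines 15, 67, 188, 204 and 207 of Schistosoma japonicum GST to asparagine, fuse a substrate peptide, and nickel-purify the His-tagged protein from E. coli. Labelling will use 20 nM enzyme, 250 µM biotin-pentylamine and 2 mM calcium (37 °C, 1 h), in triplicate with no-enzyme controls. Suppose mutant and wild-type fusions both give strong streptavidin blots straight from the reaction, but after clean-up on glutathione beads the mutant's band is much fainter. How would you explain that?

I'll follow the biotinylated protein from the start. Both fusions are purified on nickel, which needs only an accessible His tag, so nothing has yet tested whether the mutant binds glutathione. Transglutaminase then attaches biotin-pentylamine to reactive glutamines, and both give strong blots straight from the reaction. The labelled mutant therefore exists before clean-up.

Could removing five glutamines simply have removed most of the labelling sites? That would weaken the direct blot too. A saturated blot could hide some difference, which a dilution would reveal, but the substrate peptide is still there to be labelled. Could the label or peptide come off during clean-up? The amide linkage is stable under those conditions, and I see little reason for extensive cleavage to begin only then, and only in the mutant.

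That leaves the beads, where anything that binds weakly is lost in the flow-through and washes. Here one substitution matters especially. Gln67 belongs to the conserved Gln-Ser pair in the glutathione site, and its side chain hydrogen-bonds to the γ-glutamyl end of glutathione. Asparagine keeps the amide but is one methylene shorter, so it can lose that contact even in a soluble, folded protein. The other changes might add some instability, but I don't need them to explain a large loss during washing.

My reading is that the mutant is labelled well but recovered poorly, most likely because Q67N weakens glutathione binding. The faint band is not evidence of poorer transglutaminase labelling. I'd run matched fractions of input, flow-through, washes and eluate with both streptavidin and anti-His detection, expecting the missing mutant in the unbound fractions and its biotin per protein unchanged by clean-up. For the assay, I'd clean up by desalting or on nickel, removing any EDTA first. If glutathione capture is essential, I'd restore Gln67 and check the background labelling of that tag without the peptide.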